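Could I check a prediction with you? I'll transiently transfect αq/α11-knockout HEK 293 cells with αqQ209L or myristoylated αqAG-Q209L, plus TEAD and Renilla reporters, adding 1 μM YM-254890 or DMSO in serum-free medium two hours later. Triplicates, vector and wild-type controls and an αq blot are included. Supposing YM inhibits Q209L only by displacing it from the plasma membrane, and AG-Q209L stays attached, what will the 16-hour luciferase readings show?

Your premise makes membrane attachment the deciding factor. Both Q209L proteins should drive TEAD through Trio, RhoA and YAP, but YM can interrupt that only for the one it can displace. Adding it two hours after transfection means it is present before much αq or luciferase has been made, so leftover reporter should be negligible.

One concern is that heavy expression of the anchored protein could mimic resistance by soaking up the drug. A millilitre of 1 μM YM contains a nanomole, whereas a few hundred thousand cells with even ten million copies each hold roughly five picomoles. Expression would need to be about a hundredfold higher than that generous estimate to matter.

Reporter saturation could also conceal partial inhibition. To hide a fall as large as that of Q209L, though, AG-Q209L would need a substantial excess of signalling capacity. That is unlikely if the blot and DMSO readings are comparable, and a lower DNA dose would check it if they differ markedly. Under your assumption, there is no inhibition of the anchored protein to conceal anyway.

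I expect both mutants in DMSO to give firefly-to-Renilla ratios well above vector. YM should bring Q209L down substantially, towards the control level, while AG-Q209L should remain high and close to its own DMSO value. Vector and wild-type αq should stay low, with YM removing at most a little basal activity from the wild type.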